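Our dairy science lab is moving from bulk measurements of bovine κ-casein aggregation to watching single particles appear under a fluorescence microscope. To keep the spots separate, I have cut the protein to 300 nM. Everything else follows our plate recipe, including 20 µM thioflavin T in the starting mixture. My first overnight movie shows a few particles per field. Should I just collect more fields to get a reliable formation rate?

Lower the dye to 1 µM before collecting more. Your protein is assembling in nearly a 70-fold excess of thioflavin T, which may itself be keeping the particles scarce. Extra fields would then give you a more precise underestimate. With dilute full-length p53, 10 µM is enough to hold back aggregation, while 1 µM lights up individual particles and leaves their formation essentially unchanged.

Casein need not behave like p53, so test it directly:

1. Take the lowest casein concentration that aggregates measurably, and incubate it with 0, 0.5, 1, 5 and 10 µM dye.
2. At the end, top up every droplet to 10 µM, keeping final volumes equal. Otherwise, brighter staining could conceal a loss of aggregates.
3. Compare particle numbers, areas and intensities. Adopt the smallest dose that works for filming and agrees with the droplet grown without dye.

If the movie looks faint, average about 50 exposures of 50 ms and apply a bandpass filter before considering more dye. Repeat your first run too, since no established factor corrects for inhibition.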